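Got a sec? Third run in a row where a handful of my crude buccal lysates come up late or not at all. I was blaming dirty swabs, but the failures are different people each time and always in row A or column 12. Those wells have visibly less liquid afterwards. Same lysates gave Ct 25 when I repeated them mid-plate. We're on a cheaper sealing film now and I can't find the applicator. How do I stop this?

Those edge wells are almost certainly evaporating through a poor seal. Your lysates are fine, given the Ct 25 repeats.

- Press the film down with a plastic card, then run its edge firmly around the perimeter and between wells. Keep the rims dry and spin before loading.
- If wells still lose liquid, go back to the old film.
- If both films leak, check for warped plates and confirm the lid heats (usually 105 °C) and clamps evenly.

To tell these apart, cycle a plate of water with each film, sealed the same way, and compare edge volumes. Meanwhile, keep samples out of the outer wells or use optical cap strips. Repeat any results from wells that lost volume, even if they amplified.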